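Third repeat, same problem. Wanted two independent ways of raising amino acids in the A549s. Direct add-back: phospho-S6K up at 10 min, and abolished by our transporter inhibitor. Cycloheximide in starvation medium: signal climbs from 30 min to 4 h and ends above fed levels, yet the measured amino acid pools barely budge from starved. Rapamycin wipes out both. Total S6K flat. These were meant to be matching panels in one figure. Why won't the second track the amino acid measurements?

Cycloheximide is probably activating mTORC1 by another route, so these aren't matching panels. My best bet is loss of a short-lived inhibitor, which fits the slow climb and overshoot. Suspect NPRL2, part of the GATOR1 complex that restrains mTORC1 during starvation, or REDD1. Rapamycin only shows that both responses need mTORC1.

- Blot your existing lysates for both. Endogenous NPRL2 is hard to detect and its turnover is uncertain, so validate the antibody against depleted cells. If either falls before phospho-S6K rises, test whether knockdown raises the starved baseline and blunts the cycloheximide response.
- Probe phospho-Akt and phospho-TSC2 too, in case upstream signaling is increasing.
- Bulk measurements could hide a small leucine or arginine rise, so check them individually.

A shorter pulse may not help, since NPRL2 could start falling within minutes. For the matching panel, try leucine methyl ester, which can enter independently of transporters, in leucine-starved cells. Confirm that intracellular leucine rises and the response survives your inhibitor. Present cycloheximide separately as a response to translation inhibition, without a fourth identical repeat.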